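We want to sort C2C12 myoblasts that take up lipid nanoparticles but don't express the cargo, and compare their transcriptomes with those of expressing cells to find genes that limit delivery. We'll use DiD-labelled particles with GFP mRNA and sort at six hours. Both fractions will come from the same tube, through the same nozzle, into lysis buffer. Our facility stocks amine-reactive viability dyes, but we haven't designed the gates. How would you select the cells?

Sorting stress is the usual objection, but both fractions will receive the same handling. Consider instead that you are selecting for failure after a treatment that may itself do harm. That selection concentrates any injured cells that the viability probe lets through, so even a modest leak can dominate one fraction. Your GFP-negative tube could fill with dying myoblasts, whose stress transcripts you would take for barriers to delivery.

I can't say that this happens in C2C12, but there is reason to look. In several cancer lines, these particles can produce a low-forward-scatter population within hours. In HeLa, it is damaged, takes up nearly the normal amount and scarcely expresses. About half of it passes dilute eFluor 450, whereas propidium iodide (PI) and Annexin V expose essentially all. Differences in membrane penetration may explain the gap.

Do an analytical run at your intended dose and time. Remove debris and doublets, overlay treated and untreated scatter, and back-gate the DiD-positive, GFP-negative events. Stain unfixed cells with 5 µg/mL PI and titrated Annexin V in calcium-containing binding buffer for 15–30 minutes in the dark, then dilute without washing. Use an amine-reactive dye alone only if it matches those stains on treated myoblasts. Draw both sorted fractions from the stain-negative main population, and record how many cells you excluded.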